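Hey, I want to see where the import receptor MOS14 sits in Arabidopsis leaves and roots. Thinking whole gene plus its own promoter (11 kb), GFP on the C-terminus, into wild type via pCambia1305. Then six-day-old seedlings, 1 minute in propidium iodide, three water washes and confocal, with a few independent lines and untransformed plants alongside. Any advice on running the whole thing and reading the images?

Brief propidium iodide staining works best on young roots, which are permeable and lack chlorophyll. Shoots have a waxy cuticle and fluorescent chloroplasts, so one minute may give patchy outlines against red plastids. That affects the counterstain much more than the localisation, because GFP is made inside the cells. Collecting GFP at about 500–530 nm and propidium iodide at about 590–630 nm, with untransformed seedlings at identical settings, should separate the signals.

The C-terminal GFP could also hinder cargo binding, which a wild-type background would conceal. To mislead about location, however, it would have to alter trafficking. Importin-beta family receptors bind Ran through their N-terminal region and contact nuclear pores through their outer surfaces, so even weakened cargo binding is unlikely to change the compartment. Rescue of mos14 would be needed to claim that the fusion is functional.

The plan is sound, and the likeliest result is mainly nuclear GFP, perhaps with faint cytoplasmic signal from shuttling. Remove the stop codon, sequence the construct, ensure that the backbone carries no separate GFP, and select floral-dip transformants on hygromycin. Image T2 seedlings grown without selection, starting at root tips because native expression may be dim. Propidium iodide should outline living cells, so exclude cells with red nuclei as damaged, and use DAPI if nuclear identity is unclear. Stain shoots longer or infiltrate gently if outlines are weak. At six days the accessible leaves are cotyledons, so label them accordingly or add roughly twelve-day-old plants for true leaves.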